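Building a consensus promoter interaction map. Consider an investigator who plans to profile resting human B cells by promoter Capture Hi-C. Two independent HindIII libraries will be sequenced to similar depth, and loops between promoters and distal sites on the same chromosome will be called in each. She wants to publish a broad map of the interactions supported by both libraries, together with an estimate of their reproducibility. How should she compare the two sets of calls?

Match calls from the same bait within a distance tolerance, beginning at 20 kb, or about five HindIII fragments. Peaks frequently shift to nearby fragments between sound libraries, and exact intersection treats every such shift as a failure to replicate.

Measure each call's distance to its nearest counterpart, and calculate the proportions matched exactly, within 2.5 kb and within 20 kb. Exact agreement is typically below 10% for ChiCMaxima, around 20% for CHiCAGO and around 50% for GOTHiC, although this is no ranking of loop quality. For ChiCMaxima, a 20 kb tolerance improves both agreement and enrichment for regulatory marks, an indirect sign of accuracy. It can still leave half or more of the calls unmatched, and it cannot resolve closely spaced enhancers.

Because laboratories obtain different results, repeat the calculation with one list shuffled, conserving calls per bait and the distribution of distances from baits. For real and shuffled data, calculate:

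Recovery = (tolerant matches − exact matches) / (all calls − exact matches).

Where real recovery is much higher, build the map at the smallest tolerance that delivers most of the excess, and publish both agreement rates. Where the two are similar, intersect exactly.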